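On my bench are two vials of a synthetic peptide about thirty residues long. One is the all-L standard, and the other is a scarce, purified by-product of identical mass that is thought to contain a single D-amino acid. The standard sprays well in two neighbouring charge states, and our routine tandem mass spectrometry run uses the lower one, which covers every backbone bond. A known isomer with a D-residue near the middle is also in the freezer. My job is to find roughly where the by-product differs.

The routine precursor was chosen for coverage of the standard, and that tells me nothing about its sensitivity to stereochemistry. I could defend it by arguing that less mobile protons ought to preserve structural differences. But a peptide this long can reveal its D-residue from 4+ and conceal it from a well-fragmenting 3+, for reasons nobody has established. Replicates will not rescue an uninformative precursor.

So the freezer isomer goes first. I will compare it with the standard at each charge and keep whichever produces a gain beside its known site. Without that control, the higher abundant charge would only be my opening guess.

For each comparison, I will use higher-energy collisional dissociation, beginning at 20% normalised energy and exploring 15–30%. I want the greatest difference between isomers, which need not coincide with the brightest fragments. By about 40%, I expect the difference to fade.

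I will record about twenty spectra per vial with settings fixed, assign b and y ions within 10 ppm, and list each fragment charge separately. Each intensity gets divided by the total assigned intensity in its spectrum. For every y²⁺ ion, I will subtract the standard's mean from the isomer's mean and run a t-test against the replicate scatter. I expect little from b or y³⁺ ions. Two independent runs of the standard must subtract to nearly zero.

Only then will I spend the by-product. On a plot of differences against position, I am looking for the largest significant rise. If it belongs to y(n) in a chain of N residues, I will suspect residue N − n or the one before, and report about three residues around them.

Contamination with all-L peptide would shrink the rise, and a site near either end might give none, so a flat plot would be inconclusive. This approach has little validation across sequences and instruments. I will ask for the proposed epimer to be synthesised and check that it matches.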